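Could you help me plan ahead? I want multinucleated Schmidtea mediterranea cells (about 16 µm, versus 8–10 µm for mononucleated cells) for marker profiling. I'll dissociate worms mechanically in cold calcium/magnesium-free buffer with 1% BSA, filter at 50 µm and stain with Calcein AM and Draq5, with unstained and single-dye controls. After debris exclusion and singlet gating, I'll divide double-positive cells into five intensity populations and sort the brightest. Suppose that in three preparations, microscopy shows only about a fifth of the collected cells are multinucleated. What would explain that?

Calcein brightness reflects cell volume and esterase activity, while Draq5 brightness mainly reflects total DNA. Neither counts nuclei. A mononucleated cell in G2 or mitosis has as much DNA as a cell with two G1 nuclei, and large differentiated cells can be very bright for Calcein. Tightly attached pairs can also pass as single events.

The likeliest explanation is therefore that your brightest gate enriches multinucleated cells but shares them with more abundant lookalikes. If they start at a few percent, a fifth is roughly five- to tenfold enrichment.

Could the singlet gate be discarding them? A 16 µm cell gives a wider pulse, so a tight gate will lose some. However, losing half would only lower purity from about 33% to 20%. Turning an 80% pure sort into yours would mean selectively losing about 94%, which is unlikely if the gate includes large single cells.

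Plan on an enriched, mixed fraction. Bulk profiles will include a large mononucleated contribution, so assign markers by in situ hybridization or immunostaining with a nuclear counterstain.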